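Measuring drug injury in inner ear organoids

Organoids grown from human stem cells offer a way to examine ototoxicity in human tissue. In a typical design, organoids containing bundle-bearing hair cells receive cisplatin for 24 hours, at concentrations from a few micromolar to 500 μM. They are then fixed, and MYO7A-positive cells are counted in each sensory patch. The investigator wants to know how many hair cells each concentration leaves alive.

An antibody count measures survival only while survivors retain the antigen. In newborn mouse cochlear cultures, a day at 500 μM leaves hair cells largely intact but scarcely stained for MYO7A. Impaired protein synthesis is the probable explanation. The signal is almost fully restored a day after the drug is removed, which could be mistaken for regeneration.

Base the count on anatomy. Add phalloidin, a DNA stain, and an antibody to cleaved caspase-3, and image the full depth of the epithelium. Accept a hair cell wherever a bundle or cuticular plate caps a cell with an intact nucleus, whatever its MYO7A level. List cells with broken nuclei or caspase labeling as dying, using orthogonal views to exclude neighboring supporting cells. Express counts per unit of epithelial area, and record MYO7A brightness separately.

The evidence for fading comes from limited work in mouse tissue, so test it in the organoids. Compare both counts at each concentration, and allow a parallel batch 24 hours of recovery. Returning fluorescence with unchanged anatomical counts indicates temporary marker loss, though it does not demonstrate function or lasting survival.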